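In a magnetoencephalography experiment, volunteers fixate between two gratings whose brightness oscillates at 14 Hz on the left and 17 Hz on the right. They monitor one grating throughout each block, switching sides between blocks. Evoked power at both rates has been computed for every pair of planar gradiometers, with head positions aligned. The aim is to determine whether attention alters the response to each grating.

Test attended minus unattended power across the entire helmet. Each sensor's response is overall strength times a spatial pattern, so the difference must follow that pattern only if attention leaves its shape unchanged. Otherwise, it can fall ipsilaterally, and the strongest contralateral sensors can miss it, even when chosen from pooled blocks.

Without an effect, condition labels are exchangeable, which justifies a cluster permutation test. Sum adjacent, same-sign paired t-values passing p < .05. Randomly sign-flip participants' whole difference maps 1,000 times, retaining each largest absolute sum. Accept clusters whose magnitude exceeds that distribution's 97.5th percentile, allowing for two tags.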